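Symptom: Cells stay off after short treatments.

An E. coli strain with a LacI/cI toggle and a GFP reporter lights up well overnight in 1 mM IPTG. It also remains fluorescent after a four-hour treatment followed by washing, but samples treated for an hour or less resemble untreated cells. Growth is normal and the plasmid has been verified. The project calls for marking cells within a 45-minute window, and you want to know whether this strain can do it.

Repeat the short treatments across a wide range of IPTG concentrations before rebuilding the circuit. Overnight success shows only that 1 mM is enough when time is plentiful. More inducer probably disables LacI sooner and more fully, and a fivefold increase can bring an exposure of hours down to about half an hour. Adding time points at 1 mM would never reveal this.

1. Prepare cultures with 1, 2.5, 5 and 10 mM IPTG. Expose each for 15, 30, 45 and 60 minutes, with four hours as the positive control. Keep the highest doses even if 2.5 mM does nothing, since a small increase may still fall short. Compare growth with an untreated culture.
2. Wash twice and grow without IPTG for several doublings. Treat a construct missing the feedback repressor identically. If it stays green, carryover or lingering GFP may be posing as memory, so improve the washing or lengthen the outgrowth.
3. Measure individual cells and draw the on threshold from the untreated sample. Pulsed cells may be only a quarter to a third as bright as continuously induced ones, so an overnight gate can miss them.
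4. Find the shortest treatment that marks enough cells at each dose. Continue upward until the response stops improving or growth declines, then fill in points near the boundary. The plateau may lie well below 100%.
5. Follow marked cells for as long as the project requires, under its culture conditions. Signal can fade in a culture left without subculturing.

Record concentration, exposure, percentage on and time since washout as one result. A fast response at 5 mM is useful only if your project can deliver 5 mM. The evidence behind this remedy is narrow and its mechanism has not been directly tested, so rely on your own grid for the size of the improvement.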